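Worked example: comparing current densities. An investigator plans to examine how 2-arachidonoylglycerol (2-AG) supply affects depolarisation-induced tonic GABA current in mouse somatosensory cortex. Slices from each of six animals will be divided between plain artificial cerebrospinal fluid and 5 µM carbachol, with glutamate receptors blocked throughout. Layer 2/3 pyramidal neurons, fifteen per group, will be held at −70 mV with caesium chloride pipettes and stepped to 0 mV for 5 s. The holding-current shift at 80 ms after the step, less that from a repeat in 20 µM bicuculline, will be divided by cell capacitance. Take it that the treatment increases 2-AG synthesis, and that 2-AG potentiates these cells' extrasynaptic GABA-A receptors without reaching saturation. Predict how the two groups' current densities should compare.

The obvious prediction is a larger current density with carbachol. More 2-AG is available after the step, and the unsaturated extrasynaptic receptors respond with more current, which is inward at −70 mV with a chloride-rich pipette.

Carbachol also closes potassium channels, activates cation currents and excites interneurons. To undo the prediction, these actions would have to survive the subtraction and oppose the enhancement. Internal caesium already blocks much of the potassium conductance, and a steady change in holding current drops out when the shift is measured. Any cation tail current evoked by the step also appears in the bicuculline repeat and is subtracted. Glutamate blockade limits network excitation, and any extra GABA from directly excited interneurons would tend to enlarge the tonic current, which is the same direction as predicted. Dividing by capacitance allows for differences in cell size.

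The prediction therefore holds: carbachol-treated neurons should show a greater bicuculline-sensitive, depolarisation-induced current density, in pA/pF, than neurons in plain artificial cerebrospinal fluid.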